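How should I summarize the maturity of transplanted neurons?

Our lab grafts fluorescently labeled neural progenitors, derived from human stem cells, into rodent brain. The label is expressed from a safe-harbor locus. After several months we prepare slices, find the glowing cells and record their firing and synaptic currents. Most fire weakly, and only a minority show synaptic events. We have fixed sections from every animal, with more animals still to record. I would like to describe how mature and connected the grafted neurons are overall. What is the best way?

First find out what share of the grafted neurons you could see. Reporters can be silenced during neuronal differentiation, even at a safe harbor such as AAVS1. If silencing accompanies maturation, glowing cells will make the graft look younger and less connected than it is. The evidence is qualitative and limited, so measure the effect in your own material. Steps 2 and 3 matter most.

1. Verify that almost every starting cell fluoresces, and differentiate a spare culture to watch for fading.

2. Stain sections for human nuclear antigen or STEM121 to locate the graft without the label. Add MAP2 or NeuN for neurons, and SOX2 and DCX for immature cells.

3. Mark human neurons with the reporter channel off. Turn it on and grade them bright, dim or negative. The fraction bright enough to patch is f, calculated per animal. Use native fluorescence calibrated against live slices, since an antibody to the reporter reveals cells you would have missed at the rig.

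4. Compare visibility in mature and immature cells, at several graft ages if possible. Poorer visibility in mature cells signals bias.

5. In the remaining animals, include dim cells and fill everything you record with a contrasting dye. Note brightness and position in the core or host tissue, then confirm human and neuronal identity.

6. Calculate the overall proportion with input as p = f × v + (1 − f) × u, where v and u are the proportions in visible and invisible neurons. Without u, report the range from f × v to f × v + 1 − f. Hypothetically, f = 0.6 and v = 0.25 allow 15% to 55%, before sampling error.

7. Measure u by patching dark cells in the graft and verifying their origin afterward.

Until then, state that your results describe reporter-positive cells and may omit more mature neurons. The dark cells could also be immature, because human neurons develop slowly. Spontaneous currents alone cannot tell you whether input comes from the host.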